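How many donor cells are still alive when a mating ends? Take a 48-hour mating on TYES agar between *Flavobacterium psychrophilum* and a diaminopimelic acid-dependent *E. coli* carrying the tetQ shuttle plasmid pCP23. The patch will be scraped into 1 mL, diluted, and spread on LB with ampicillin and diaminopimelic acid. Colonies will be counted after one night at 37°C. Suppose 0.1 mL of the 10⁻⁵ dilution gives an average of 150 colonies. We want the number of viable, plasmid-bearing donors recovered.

A hasty verdict would reject this count because it comes from a tetQ mating with *F. psychrophilum*, and would throw away a good measurement. Working out where the colonies come from shows why it stands.

Let N be the number of colony-forming target cells in a suspension of volume V. A dilution d contains Nd/V of them per milliliter, so spreading a volume v deposits Ndv/V on the plate. If the other mating partner contributes B colonies, the expected count is

C = Ndv/V + B.

Rearranging gives

N = (C − B)V/(dv).

The ordinary plate-count formula takes B to be zero. That assumption fails when transconjugants are selected on tetracycline-TYES at 18°C. There, *F. psychrophilum* THCO2-90 can form hundreds of colonies by days 6–7 even after mating with a donor that has no plasmid. This is why transfer into that species is better measured with a gentamicin-marked vector, which largely prevents the background.

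Now consider B for the present plates. They spend one night at 37°C, far above the temperature at which *F. psychrophilum* can grow. Whatever allows recipients to grow on tetracycline in the cold, they form no colonies here, with or without a plasmid. The donor grows well because it has its supplement, and ampicillin restricts growth to donors carrying pCP23. B is therefore zero, and

N = CV/(dv).

The procedure follows directly:

1. Resuspend the patch thoroughly in 1 mL.
2. Make tenfold serial dilutions.
3. Spread 0.1 mL portions on the supplemented LB-ampicillin agar and incubate overnight at 37°C.
4. Average the counts at a dilution giving 30–300 colonies.
5. Substitute the values: N = (150 × 1)/(10⁻⁵ × 0.1) = 1.5 × 10⁸.

Use the plates as planned, and for that count report 1.5 × 10⁸ colony-forming units of plasmid-bearing donor recovered per mating.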